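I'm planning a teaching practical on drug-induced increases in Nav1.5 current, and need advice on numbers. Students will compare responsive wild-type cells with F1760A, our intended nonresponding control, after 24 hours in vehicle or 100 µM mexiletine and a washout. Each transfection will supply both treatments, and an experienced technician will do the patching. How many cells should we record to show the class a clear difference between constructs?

Variable transfection efficiency would worry most people, but drawing both treatments from each transfection keeps it from biasing the comparison.

Your calculation assumes, however, that a mutant famous for escaping one action of a drug will escape a second. If the actions rely on different contacts, the supposed nonresponder responds, and replication cannot create the missing contrast.

That applies to F1760A. It weakens immediate block, yet its current still climbs after a day in mexiletine, probably because the drug sits differently in channels being trafficked. A sample size based on a flat control would be too optimistic, and your students might conclude that the binding region is irrelevant.

Use Y1767A as the nonresponder, because it loses the chronic increase that F1760A retains. Then run a pilot with wild type and Y1767A, each with drug and vehicle, over several transfections. Record from about −140 mV in 15 mM sodium, confirming full availability. Estimate the wild-type increase and the variance both within and between transfections, and choose the numbers of cells and transfections needed to detect the construct-by-treatment interaction.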